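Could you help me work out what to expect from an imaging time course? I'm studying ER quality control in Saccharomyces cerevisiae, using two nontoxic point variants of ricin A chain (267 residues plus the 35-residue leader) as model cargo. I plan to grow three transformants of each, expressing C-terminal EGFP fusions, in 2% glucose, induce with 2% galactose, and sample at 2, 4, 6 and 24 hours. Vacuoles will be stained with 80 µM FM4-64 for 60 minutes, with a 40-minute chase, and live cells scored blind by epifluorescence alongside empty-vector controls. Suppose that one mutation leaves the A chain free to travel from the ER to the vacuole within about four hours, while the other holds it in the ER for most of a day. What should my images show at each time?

The green signal reports where folded, matured EGFP is, whether or not it remains attached to the A chain. One concern is that the vacuole could hide arriving cargo through acidity and proteolysis. However, EGFP has a pKa near 6 and the yeast vacuole is at roughly pH 5.5 to 6.2, so dimming should be around two- to fourfold. The EGFP barrel also resists vacuolar proteases and accumulates. Delivery should therefore be visible, although a green lumen does not prove that the A chain is intact.

Timing matters mainly for the first sample. Glucose repression must lift and the chromophore must mature, so cells may be faint at 2 hours even after the glucose is washed out. Staining and chase take 100 minutes and should be done in galactose, timed to end at each imaging point.

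Autofluorescence, especially from dead cells at 24 hours, could mimic delivery, but the empty-vector cells will reveal its level. Without transport, the red vacuolar rings would enclose only that background, so the two outcomes are distinguishable.

At 2 hours, both variants should show a faint ER pattern, comprising a perinuclear ring and cortical strands separate from the FM4-64 rings. At 4 hours, the mobile variant should begin to show green inside the red rings, with ER signal persisting from new synthesis. Its vacuolar signal should be clearer at 6 hours and predominant at 24 hours. The retained variant should remain in the ER at 4 and 6 hours, with dark vacuoles, and be largely there at 24 hours, possibly with some late vacuolar signal. The clearest contrast should come at about 6 hours.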